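A cartridge of DNA-coated beads is meant to pick lead out of a mixture by means of a specially folded sequence. Loaded in weak buffer, it does collect lead, but so does a cartridge with unrelated DNA, and other metals stay too. Ordinary sites on the backbone and beads are doing much of the work.

Narrow tubing is meant simply to hold a dye while an imaging scanner is tested. Indocyanine green, however, can appear as a ring with a displaced spectrum, probably because it accumulates on the wall. Both cases put a little solute beside a lot of surface, where slight affinities add up.

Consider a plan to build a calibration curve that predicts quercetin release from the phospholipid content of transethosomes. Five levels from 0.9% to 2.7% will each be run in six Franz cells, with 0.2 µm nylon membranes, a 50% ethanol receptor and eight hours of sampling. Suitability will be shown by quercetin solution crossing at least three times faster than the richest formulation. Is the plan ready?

The untested assumption is that the divider only divides. Like the beads and tubing, it offers abundant surface, and both drug and vesicles may linger there. Material left behind is missing from the receptor, so release reads low.

The analogies cannot tell us that this error is uneven. Nylon matches PTFE for solution and low-lipid vesicles, but is about three times slower at the highest lipid level, probably through vesicle association. The curve could slope the wrong way, while the suitability rule rewards the very interference responsible.

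The plan first needs a membrane comparison covering the solution and all five levels, particularly 2.7%. Include 0.2 µm PTFE, soaked for an hour in receptor medium. Plot cumulative release against the square root of time, taking the slope as rate and the squared horizontal intercept as lag. Extract each used membrane by sonication in ethanol for 15 minutes. Delete the threefold rule, and build the curve on the membrane with little retained drug and short lags throughout.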